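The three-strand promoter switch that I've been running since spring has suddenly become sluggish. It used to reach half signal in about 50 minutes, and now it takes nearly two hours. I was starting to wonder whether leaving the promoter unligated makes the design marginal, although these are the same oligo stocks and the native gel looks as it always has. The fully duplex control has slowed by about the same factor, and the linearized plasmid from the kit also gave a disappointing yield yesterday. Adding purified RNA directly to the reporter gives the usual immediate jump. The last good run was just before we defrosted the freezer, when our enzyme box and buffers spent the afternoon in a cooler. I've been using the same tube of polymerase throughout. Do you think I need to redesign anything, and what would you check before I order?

I wouldn't redesign anything. The duplex control and kit plasmid have suffered too, and the reporter still responds, so the fault is in a shared transcription reagent. The polymerase most likely lost activity during the defrost.

Borrow some working enzyme and run the duplex control with old and borrowed polymerase, each in old and fresh buffer. Add a fifth reaction with everything fresh, including NTPs. The early slopes should tell you within an hour:

- If borrowed polymerase restores the rate, replace your tube. Doubling the old enzyme may tide you over, but keep added enzyme within about 10% of the volume because of the glycerol.
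- If fresh buffer helps, suspect oxidized DTT or components that precipitated on thawing. Warm and vortex the old buffer, then try adding 5 mM fresh DTT.
- If only the all-fresh reaction works, replace the NTPs and water.

Should everything remain slow, check the incubation temperature, then look for RNase by incubating purified RNA in the mix for an hour and running a urea gel. The immediate reporter jump wouldn't reveal gradual degradation.

If you can't borrow any, just order polymerase with fresh buffer. Activity varies between lots, so titrate it against the duplex control to recover your old timing before comparing new switch data with the spring runs.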